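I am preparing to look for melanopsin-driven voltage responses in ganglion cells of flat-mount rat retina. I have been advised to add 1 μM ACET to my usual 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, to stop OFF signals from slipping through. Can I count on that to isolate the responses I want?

Not without testing it in your cells. ACET is known to work in mouse R-type ganglion cells. There, your three drugs leave an OFF-driven hyperpolarization lasting as long as the light, sometimes with a burst at offset, and 1 μM ACET removes most of that leak. It also spares the slow, melanopsin-like depolarization in coupled wide-field amacrine cells. The leak is not established in rat cells, though, and different labs get different results.

Record in control medium, then L-AP4, then all three drugs. Use 15-second steps spanning about 11 to 13.5 log photons/cm²/s, comparing voltage in the last five seconds with baseline and looking after offset too. A hyperpolarization that barely grows with brightness is the warning sign. Repeat after ten minutes, then give ACET to cells that still respond, keeping others in the original mixture equally long.

If ACET removes a component that persists in those controls, use all four drugs routinely. If the traces are unchanged, keep your usual three and pursue melanopsin as the source of any slow depolarization that grows with intensity.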